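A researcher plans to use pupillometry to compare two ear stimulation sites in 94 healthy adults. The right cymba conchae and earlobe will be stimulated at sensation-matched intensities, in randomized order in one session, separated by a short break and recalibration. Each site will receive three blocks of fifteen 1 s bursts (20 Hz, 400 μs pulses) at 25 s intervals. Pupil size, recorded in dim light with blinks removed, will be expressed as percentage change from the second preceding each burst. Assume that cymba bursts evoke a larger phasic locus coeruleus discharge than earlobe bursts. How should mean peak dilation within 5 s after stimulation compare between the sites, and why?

Let's follow one burst through to the eye. A phasic locus coeruleus discharge promotes sympathetic drive to the iris dilator and inhibits the parasympathetic pathway to the sphincter. The pupil begins widening within roughly half a second and usually peaks around one to two seconds after onset, so our 5 s window should capture it. Dim light generally leaves room for dilation.

Now we ask whether earlier bursts could raise the baseline more under cymba stimulation, shrinking the percentage response. A brief dilation largely fades within roughly 5 to 10 s, and we have 25 s between bursts, so little should remain. A slower change in arousal is possible, but we can size its arithmetic effect. A 0.2 mm dilation is 4.0% of a 5 mm pupil and about 3.8% of a 5.2 mm pupil. Even that appreciable shift removes only about a twenty-fifth of the response. To erase a real site difference, we would probably need pupils driven near their upper limit, which is unlikely with such sparse stimulation. Randomized order also spreads fatigue across both sites, and the raw baselines let us check for drift.

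We should also remember that the earlobe is felt, so it will evoke an orienting dilation, and that taking each trial's maximum turns spontaneous fluctuations into positive peaks. Both raise the sham value, and the fluctuations can narrow the gap somewhat. With sensation matched and the same analysis at both sites, neither should reverse it.

Given the assumed larger discharge, we expect greater mean peak dilation with cymba conchae stimulation than with earlobe stimulation, because stronger phasic locus coeruleus activity produces more dilator drive and more sphincter inhibition. Both sites should show dilation, with the cymba advantage probably modest relative to that shared response.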